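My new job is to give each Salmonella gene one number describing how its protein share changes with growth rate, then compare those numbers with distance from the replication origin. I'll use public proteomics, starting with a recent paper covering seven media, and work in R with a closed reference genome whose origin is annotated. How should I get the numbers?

Misplaced genes would be the obvious fear, but the closed, annotated genome takes care of that.

What bothers me is describing a species through one laboratory's experiment. Influences shared by all its samples never appear as scatter, so an estimate can look firm and still travel badly. In brain imaging, the network layer that best matches a region can replicate across listeners and then change when the comparison metric changes.

For me, picking a paper would be like picking the metric. In E. coli, slopes often disagree in sign between studies, probably owing to noise and growth conditions, and a single dataset can erase or invert the positional trend. For Salmonella that's only a suspicion, but I could end up announcing an unusual chromosome when I merely had an unusual dataset.

I'll collect all wild-type, steady-state datasets with at least a twofold growth range, aiming for dozens of conditions. After converting to copy fractions, I'll fit log fraction against growth rate in each separately. Comparing their signs and positional trends should show whether the suspicion holds. Genes present in most datasets will get a mean slope weighted by 1/SE², and I'll make sure no tiny dataset dominates by luck. Last, I'll draw about 100 subsets of conditions at each of several sizes and recalculate. If the correlation is still gaining strength at the end, I'll write that it's probably understated.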